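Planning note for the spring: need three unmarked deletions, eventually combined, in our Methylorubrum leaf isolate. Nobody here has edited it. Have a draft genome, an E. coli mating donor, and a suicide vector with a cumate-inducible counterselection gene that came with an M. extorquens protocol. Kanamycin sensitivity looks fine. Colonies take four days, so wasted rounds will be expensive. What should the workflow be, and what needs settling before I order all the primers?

I'll use two-step allelic exchange, but first prove that cumate counterselection works in this isolate, ordering primers for just one deletion. An inducible cassette tuned for one host can fail outright in a close relative.

1. Check all three loci for contig breaks, repeats, paralogues and overlapping genes. Design in-frame deletions with 750 to 1,000 bp arms and screening primers outside them. If targets are neighbours, the arms must survive earlier deletions. Sequence the vector to confirm that its repressor, promoter and counterselection gene match the protocol's version.
2. Settle donor removal, using DAP omission if mine is an auxotroph, or otherwise methanol minimal medium, provided the deletions spare methylotrophy.
3. Mate overnight at 28 to 30 °C, select on 50 µg/ml kanamycin alongside donor-only and recipient-only controls, then purify, PCR-check and freeze integrants. If none appear, test transfer with a replicating plasmid.
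4. Spot dilutions of three integrants and the parent without kanamycin, at zero, one and three times the protocol's cumate concentration. I want at least 1,000-fold killing, ideally 10,000-fold, with normal uninduced growth and the parent unaffected. Otherwise I'll switch to sacB on 5% sucrose, tested likewise. This settles the vector and primer tails, so the remaining order waits until here.
5. Grow two integrants without kanamycin, counterselect, patch about 50 colonies, and PCR the sensitive ones. Restreak and sequence hits.
6. Make the singles in parallel, repeating the spot test at each locus in case killing varies by site. Stack them sequentially, and sequence the triple's genome alongside the parent's.

I'll allow about a month per round, so four months including the pilot.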